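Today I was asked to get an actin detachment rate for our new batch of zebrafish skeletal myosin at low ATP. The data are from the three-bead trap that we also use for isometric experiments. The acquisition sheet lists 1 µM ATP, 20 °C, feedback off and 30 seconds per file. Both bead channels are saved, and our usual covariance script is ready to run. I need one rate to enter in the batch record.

Do any events need rejoining? That matters under isometric feedback, when fleeting covariance rises can break up a continuing attachment. There I would bridge gaps shorter than two windows if motor-bead force also stayed off baseline. These files were taken with feedback off, so I'll run the script as usual.

I'll detect passages from unbound to bound covariance and back, glance over the traces, and drop events below the dead time of twice the window. Provided the lifetimes look exponential, I'll record the rate as 1/(mean retained lifetime − dead time).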